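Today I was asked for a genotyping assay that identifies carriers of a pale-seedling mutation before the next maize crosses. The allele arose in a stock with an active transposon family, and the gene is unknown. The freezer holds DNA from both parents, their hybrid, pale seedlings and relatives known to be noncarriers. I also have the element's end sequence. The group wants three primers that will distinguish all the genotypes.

The assay depends on finding a real flank that tracks the mutation, so I first need a display whose bands represent insertions.

My instinct is to budget for nested reactions, since a degenerate walker could bind all over maize DNA. But an unrelated product needs two inefficient walker primings, and a linearly enriched junction needs just one. If I keep the permissive cycles few, nesting every sample should be wasted effort.

I will order an outward element primer with 26–32 matching bases, a melting temperature of at least 65°C and a 19-base tail. Four walkers, screened separately, will carry that tail, ten degenerate positions and different GC-rich six-base palindromes at the 3' end.

Each Taq reaction gets 35 ng DNA, 0.2 µM element primer and 0.4 µM walker. After 20 cycles annealing and extending at 72°C, I will allow two at 60°C annealing. I must resist adding more to brighten weak lanes, because that lets background build up. A 25-fold dilution then goes into 0.4 µM tail primer for 26 two-step cycles at 72°C.

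For each template, I will also take each first-round primer alone through both rounds. If those give only faint smears, I will score the paired-primer bands as insertions. Walker-only bands would send me down to one permissive cycle before I considered nesting. Element-only bands would suggest mispriming or inverted copies.

Next I will check that the hybrid's bands match its parents' and seek one present in all pale seedlings but absent from noncarriers. Its identical ends mean I must clone it before sequencing. The read should pass through the remaining element sequence into the flank.

After mapping that flank, I can place a primer on each side of the insertion, add an element primer and test known genotypes. This approach has had little independent testing and may miss insertions, so finding no linked band would call for more walkers. Even perfect cosegregation would establish only linkage.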